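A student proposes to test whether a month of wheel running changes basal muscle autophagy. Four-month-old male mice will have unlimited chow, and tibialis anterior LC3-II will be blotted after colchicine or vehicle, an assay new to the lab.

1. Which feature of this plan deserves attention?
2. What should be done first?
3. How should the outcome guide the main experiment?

1. The mice are fed, and their response is unchecked. Colchicine usually raises LC3-II in fed muscle, but labs' results conflict. Without a rise, runners and controls could misleadingly match.
2. Test fed sedentary mice with 0.4 mg/kg/day against vehicle for two days. Go no higher, as 0.6 mg/kg can kill.
3. If LC3-II stays level despite sound technique, add ethically approved, monitored groups fasted during dosing, which reveal induced flux only. If it climbs, keep feeding and compare colchicine-minus-vehicle differences.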